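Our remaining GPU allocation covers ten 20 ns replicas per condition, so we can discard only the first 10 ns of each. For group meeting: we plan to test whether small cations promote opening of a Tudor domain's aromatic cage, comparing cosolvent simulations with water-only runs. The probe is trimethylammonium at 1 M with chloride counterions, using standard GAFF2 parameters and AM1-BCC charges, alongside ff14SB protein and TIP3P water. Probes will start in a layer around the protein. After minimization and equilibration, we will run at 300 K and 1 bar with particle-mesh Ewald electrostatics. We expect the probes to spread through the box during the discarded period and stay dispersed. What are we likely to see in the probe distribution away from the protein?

I first need to know whether 10 ns can erase the starting layer. A cation this small should diffuse at around 1 nm²/ns, probably faster in TIP3P. The root-mean-square displacement is then √(6Dt), or about 8 nm. I don't have the box dimensions, but a Tudor domain is only about 3 nm across, and the probes should need to travel just a few nanometres. Even threefold slower diffusion gives over 4 nm.

Could they clump instead? Concentrated hydrophobic probes can separate from water, but each of these carries a full positive charge and only three methyl groups. There is no ring to stack or tail to bury. I'd put methyl contacts at around thermal energy, too weak to hold a cluster together against repulsion and mixing entropy.

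Chloride complicates that, because screening at 1 M acts over roughly 0.3 nm, and the force field may overstate ion pairing. Still, each cation has only one N–H donor, which favours simple pairs over an extended hydrogen-bonded network. The real salt is also soluble far above 1 M, so a modest pairing error should not produce a separate phase.

Might the protein retain the layer? At 1 M there are 0.6 probes per cubic nanometre, or roughly 120 in an illustrative 6 nm box. The cage and acidic patches could hold several without draining the bulk. Counterions and particle-mesh Ewald also remove my concern about artificial ordering from truncated electrostatics. Cage opening may be much slower than mixing, but that limits what a null opening result means without affecting the distant probes.

I therefore expect an approximately uniform time-averaged distribution beyond about a nanometre from the protein, with transient chloride pairs and fleeting probe contacts. I would run the simulations as planned and discard the first 10 ns.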